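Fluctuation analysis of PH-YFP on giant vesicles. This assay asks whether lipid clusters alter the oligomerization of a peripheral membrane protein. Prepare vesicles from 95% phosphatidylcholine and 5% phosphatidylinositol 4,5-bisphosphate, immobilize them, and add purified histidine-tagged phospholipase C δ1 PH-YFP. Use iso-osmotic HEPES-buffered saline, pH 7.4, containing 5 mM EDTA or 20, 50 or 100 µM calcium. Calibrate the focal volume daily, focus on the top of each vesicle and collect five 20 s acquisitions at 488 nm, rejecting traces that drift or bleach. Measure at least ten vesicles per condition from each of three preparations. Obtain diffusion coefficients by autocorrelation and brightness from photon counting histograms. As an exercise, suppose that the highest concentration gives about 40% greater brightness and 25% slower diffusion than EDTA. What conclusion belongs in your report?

Your two measurements complement each other. Slower diffusion alone could reflect altered lipid packing, but greater brightness suggests that more fluorophores are moving together.

Could calcium act directly on the probe? It would need to brighten YFP by 40% or drive appreciable self-association. YFP responds to pH and chloride, but the solution is buffered and 100 µM calcium salt barely changes the chloride. Neither this PH domain nor the histidine tag binds calcium strongly, so direct association is also unlikely. Comparing lipid-free protein in both buffers would confirm this.

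Calcium could also displace some protein from PIP2. Extra free protein would tend to lower apparent brightness and speed apparent diffusion, however, which is opposite to your result. Focusing errors can alter both readings, but would have to favour one condition consistently across three preparations.

Report that 100 µM calcium increases the average oligomeric state of membrane-bound PH-YFP, consistent with calcium-induced PIP2 clusters bringing the domains together. The change is modest: if EDTA represents monomers, it corresponds roughly to 40% of the protein in dimers, or less in larger assemblies. The data do not fix the stoichiometry or distinguish direct protein contact from shared residence on a lipid cluster.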